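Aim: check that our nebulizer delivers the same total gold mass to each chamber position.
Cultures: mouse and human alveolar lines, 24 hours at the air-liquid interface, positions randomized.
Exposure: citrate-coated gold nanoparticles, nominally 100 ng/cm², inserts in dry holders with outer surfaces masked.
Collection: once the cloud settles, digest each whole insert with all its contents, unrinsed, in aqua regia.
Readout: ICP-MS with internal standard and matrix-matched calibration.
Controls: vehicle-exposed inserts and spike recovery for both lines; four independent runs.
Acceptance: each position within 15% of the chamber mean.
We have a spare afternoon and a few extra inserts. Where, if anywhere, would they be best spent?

Mouse and human alveolar cells may differ in surface liquid, barrier tightness and how readily they take up particles. Could any of that masquerade as a difference between chamber positions? It could if the measurement depended on gold staying with the cells through a wash. Here the whole insert is digested unrinsed, so gold counts equally whether it is inside a cell, on its surface or lodged in the membrane.

Could gold leave one kind of insert more easily? The holders are dry and collection follows settling, so there is no basal medium to receive particles that cross a leakier layer. Masking prevents stray deposition on the outside. Some gold may land on the inner walls, but that belongs to the total delivered mass you set out to compare. Randomizing positions also keeps cell line from being systematically tied to location.

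The standards differ from the samples in containing dissolved gold and no cells. Aqua regia dissolves gold nanoparticles readily, however, and its chloride keeps the gold in solution, so coating and aggregation should not matter. Matrix matching and the internal standard address suppression and drift, while spike recovery in both lines would reveal losses associated with either digest. Vehicle inserts cover background gold.

Is there enough signal to judge a 15% tolerance? Even a small insert of 0.33 cm² would receive about 33 ng, giving roughly 3 ng/mL in a 10 mL digest, comfortably above ordinary ICP-MS detection limits. Variation in nebulizer output between runs moves the chamber mean along with the individual positions, and four independent runs give a reasonable view of whether one position is consistently high or low.

An uptake assay or particle imaging would describe what happens to the gold after arrival, but neither result would change whether delivery passes your criterion. I see no gap in this design that the extra inserts would usefully fill. Run it as written, and keep the afternoon free.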